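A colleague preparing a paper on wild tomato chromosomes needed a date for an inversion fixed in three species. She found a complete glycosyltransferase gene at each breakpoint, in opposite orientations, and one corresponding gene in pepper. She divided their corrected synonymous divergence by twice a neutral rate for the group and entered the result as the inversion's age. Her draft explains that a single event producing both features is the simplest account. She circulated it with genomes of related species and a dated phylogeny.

Map the three carriers onto the dated phylogeny before using the genes at all. Their common ancestor sets the younger limit for the inversion, and their separation from the closest noncarriers sets the older one, subject to ancestral polymorphism.

The draft needs this because its appeal to simplicity is unsafe. Inversions do break between tandem genes, moving and reversing one, and the copies then bring their earlier divergence with them. Pepper says nothing about duplications that occurred after its lineage departed. The evidence on how often this happens is thin and comes from flies, so check these plants directly.

Search the closest uninverted tomatoes for the two genes side by side. Place the duplication on a tree that includes neighboring glycosyltransferases and the pepper gene. Then align the junctions with uninverted sequence, including noncoding DNA. Staggered breaks tend to copy spacer and partial genes, so two whole genes are grounds for suspicion.

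Keep the present date only if it fits the species interval and the junctions support staggered breaks. Failing that, publish the interval and call the gene date an approximate upper limit, which continued gene conversion would invalidate.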